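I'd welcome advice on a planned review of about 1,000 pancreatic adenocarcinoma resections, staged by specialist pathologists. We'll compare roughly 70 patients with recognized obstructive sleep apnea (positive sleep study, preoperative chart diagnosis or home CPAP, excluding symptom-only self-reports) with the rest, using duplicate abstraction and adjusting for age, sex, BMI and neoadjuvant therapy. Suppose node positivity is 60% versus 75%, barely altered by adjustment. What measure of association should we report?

The natural measure in this cohort is the risk ratio for node positivity, which is 60/75, or 0.80, with a rough 95% confidence interval of 0.66–0.97.

Unrecognized apnea among the comparison patients could blur that figure, but it would generally pull the ratio toward 1, and your stated exposure is recognized apnea. Confounding by BMI or neoadjuvant therapy could also matter, but adjustment barely moves the estimate.

The risk ratio therefore stands. Report the adjusted value from Poisson regression with robust errors, alongside the absolute difference of 15 percentage points, as an association among resected patients. With an outcome this common, the odds ratio of 0.50 is easily misread as halved risk.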